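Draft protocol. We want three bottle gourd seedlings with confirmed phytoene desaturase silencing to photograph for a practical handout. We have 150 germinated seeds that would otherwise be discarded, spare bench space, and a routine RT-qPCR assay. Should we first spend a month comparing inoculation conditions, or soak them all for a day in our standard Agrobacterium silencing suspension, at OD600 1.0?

Comments. A strong treatment taken on trust can overshoot its optimum and give less product. That may well happen here, since soaked bottle gourd seeds yield roughly four times as many silenced seedlings at 0.4 as at 1.0, for uncertain reasons.

Such a loss changes the decision only if the success rate or the supply of plants matters. You need three from 150 and are estimating no rate. Even if only a fifth respond, you will have ten times your requirement. A month of optimisation would buy nothing for the handout, so take the second course.

1. Soak the seeds for one day as drafted, and sow them.
2. Look for bleached true leaves at about three weeks.
3. Confirm knockdown with your routine assay, and photograph the best three plants.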